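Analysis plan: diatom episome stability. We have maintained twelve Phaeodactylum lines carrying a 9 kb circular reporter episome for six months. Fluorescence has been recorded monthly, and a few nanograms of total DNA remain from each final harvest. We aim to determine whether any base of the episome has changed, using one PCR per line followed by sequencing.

Back-to-back primers would overwrite about 50 bases with oligo sequence. We will therefore use nonoverlapping, inward-facing primers, with 5′ ends 130 bp apart, and PrimeSTAR GXL. With this enzyme, the short amplicon does not swamp the reaction, and we also expect the entire circle plus 130 bp. We will gel-purify and sequence that product, merge its duplicated ends and trim terminal primers. Each binding site will be called from reads extending past that primer's 5′ end, which represent its internal copy. Because variant recovery there is untested, we will confirm changes independently.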